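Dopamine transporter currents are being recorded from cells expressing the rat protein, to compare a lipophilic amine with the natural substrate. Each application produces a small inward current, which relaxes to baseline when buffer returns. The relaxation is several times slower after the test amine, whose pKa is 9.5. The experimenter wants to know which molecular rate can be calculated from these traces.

Record at external pH 5.5 from the beginning, and measure relaxation by switching directly into saturating blocker. Both choices follow from how the current arises.

Passive entry scales with concentration times the neutral fraction, f = 1/(1 + 10^(pKa − pH)). Here f is about 0.008 at pH 7.4 and 0.0001 at pH 5.5. Acid therefore shrinks the internal store without eliminating it.

Let A be the active fraction of transporters, k their rate of finishing a cycle, and b(t) their rate of rebinding amine leaking from that store. Then dA/dt = −kA + b(t)(1 − A). Any leakage makes decay slower than k. A blocker that captures free transporters removes the second term, leaving A = A₀·exp(−kt).

Accordingly, apply five to ten times Km, exchange into blocker within 100 ms, and fit that exponential for both substrates. The gap may close entirely. Since k includes conformational steps, it sets only a lower bound on the release rate.

Support comes from the serotonin transporter and is inconsistent between laboratories. Confirm that dopamine currents withstand acid and that extra blocker does not accelerate decay.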